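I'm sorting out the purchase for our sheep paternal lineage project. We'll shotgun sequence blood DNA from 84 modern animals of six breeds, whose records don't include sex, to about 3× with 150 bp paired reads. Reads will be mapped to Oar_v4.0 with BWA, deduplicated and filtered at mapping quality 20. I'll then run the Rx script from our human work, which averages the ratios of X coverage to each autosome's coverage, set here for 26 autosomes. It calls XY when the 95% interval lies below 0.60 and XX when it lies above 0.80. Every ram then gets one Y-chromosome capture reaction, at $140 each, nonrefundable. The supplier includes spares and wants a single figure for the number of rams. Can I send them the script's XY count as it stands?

At 3× you will have tens of millions of reads per animal, so sampling noise won't blur one X against two. Modern blood avoids ancient DNA damage, breed differences in mapping should be small beside a twofold signal, and 26 autosomes is right for sheep. Blood chimerism from a twin could produce an odd intermediate animal, but is unlikely to move the total much.

What hasn't been established is that rams on this reference fall below a cutoff chosen for humans. Oar_v4.0 has no assembled Y, so reads from the Y copy of the pseudoautosomal region map to X, and some from other similar Y sequences may follow. With no competing Y target, they can pass mapping quality 20. Assuming that region is about 5% of X, it alone moves rams from 0.50 to roughly 0.525. That would still pass, but differences in repeats, assembly quality and mappability could shift the ratio further in either direction, and it is the interval's upper end that must clear 0.60. That interval reflects scatter among autosomes, whose systematic differences don't shrink with more reads.

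The risk is therefore that the script runs cleanly and every XY call is right, while other real rams are left unassigned and omitted from your order. Because any such shift would affect all rams together, spares might not cover it. I can't say it will happen, but the output you will already have can show it in minutes.

Don't send the count unchecked. Plot all 84 Rx values, coloured by the script's call, and look for two well separated groups, the lower at a little over half the upper. Send the number in the lower group, including any that missed the 0.60 rule. I'm highly confident the groups will be clear at this depth, and if that number matches the XY count, it goes out unchanged.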